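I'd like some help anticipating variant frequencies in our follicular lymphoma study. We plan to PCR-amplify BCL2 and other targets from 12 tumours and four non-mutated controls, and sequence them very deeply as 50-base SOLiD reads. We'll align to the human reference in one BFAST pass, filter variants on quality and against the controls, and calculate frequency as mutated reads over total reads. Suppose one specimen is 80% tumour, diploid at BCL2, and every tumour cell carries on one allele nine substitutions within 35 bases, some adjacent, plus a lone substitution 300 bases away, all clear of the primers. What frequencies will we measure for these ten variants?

Let's start with what is in the tube. With 80% tumour and one mutant allele of two, 40% of BCL2 copies carry all ten substitutions. The primers avoid them, so we expect PCR to keep roughly that proportion.

Now we draw 50-base reads across the region. A read covering the lone substitution has one base difference, which appears as two adjacent colour changes, and it should align readily. A read spanning the cluster has nine differences, or 18% of its bases. In colour space that means very roughly 12–18 altered colours, with adjacent substitutions producing patterns that are harder to distinguish from errors. BFAST needs a matching seed before it can attempt local alignment, and this cluster leaves only 15 unaffected flanking bases in total. Its spaced seeds tolerate some mismatches, but most such reads will probably go unmapped or fail the quality filters. Meanwhile, the wild-type reads align normally.

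How much loss would matter? If a fraction r of mutant reads survives, we measure 0.4r divided by (0.4r + 0.6). Keeping half gives 25%, keeping a tenth gives about 6%, and keeping one in a hundred gives under 1%. Reads that catch only one or two substitutions at the cluster's edge will often survive, whereas any read covering its centre must include many. Greater depth won't correct this bias, and our unmutated controls cannot reveal it.

We should therefore expect the lone variant near 40%, and the nine clustered variants well below that, with the central ones probably at a few percent or missed altogether and the outer ones partly recovered. The exact values depend on spacing and alignment settings. They would resemble minor subclones even though every tumour cell carries them. We should look for a coverage dip and for the cluster among unmapped reads, then realign iteratively against references containing the discovered mutations, or assemble the amplicon. Sanger sequencing can confirm the haplotype, and realignment should bring all ten towards 40%.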